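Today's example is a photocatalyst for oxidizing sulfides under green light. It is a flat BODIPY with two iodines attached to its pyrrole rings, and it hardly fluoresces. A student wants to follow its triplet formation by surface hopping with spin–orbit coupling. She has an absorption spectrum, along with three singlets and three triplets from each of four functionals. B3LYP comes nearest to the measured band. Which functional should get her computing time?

She cannot tell yet. Her low states are typically all ππ*, and they couple by only a few wavenumbers. Strong coupling requires moving an electron between perpendicular p orbitals on one iodine. Excitations from iodine's in-plane lone pair supply that, giving hundreds of wavenumbers or more, so they can matter even 2 eV above S1.

Now, these nπ* states involve charge transfer, and B3LYP can put them over 1 eV too low while getting the color right. Mixing goes roughly as (coupling/gap)². Halve the gap and you quadruple it.

So she should run ADC(2) for about ten singlets and ten triplets, adding roots until both iodines' nπ* states and the lowest C–I σ* states appear. She repeats this with each candidate in the same basis, including M06-2X and BHLYP, and matches states by their orbitals. Any functional that badly underestimates those high states is out, even if the survivors overshoot S1 by 0.4 eV. Finally, her trajectories must carry enough states to include the strongly coupled ones.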